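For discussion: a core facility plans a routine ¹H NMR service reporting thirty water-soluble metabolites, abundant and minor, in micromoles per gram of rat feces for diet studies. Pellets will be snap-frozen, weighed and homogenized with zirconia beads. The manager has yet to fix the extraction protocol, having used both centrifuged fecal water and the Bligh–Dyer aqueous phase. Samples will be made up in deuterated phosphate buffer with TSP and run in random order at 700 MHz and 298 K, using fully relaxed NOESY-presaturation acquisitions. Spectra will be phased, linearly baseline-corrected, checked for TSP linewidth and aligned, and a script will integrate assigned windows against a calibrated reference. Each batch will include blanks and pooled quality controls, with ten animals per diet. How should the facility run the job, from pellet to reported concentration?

An integration window collects signal from every proton resonating there, whichever molecule it belongs to. So let us imagine that one minor metabolite is absent and ask whether the script would report zero.

In centrifuged fecal water, it probably would not. Spinning removes particles but leaves proteins, mucins, polysaccharides and lipid micelles, whose broad signals survive NOESY presaturation. A linear baseline cannot follow those humps. The extra area may be trivial beside acetate yet exceed a minor metabolite's signal, and it can vary with dietary fat or fibre, creating a convincing diet effect. Blanks lack this material, pooled controls reproduce the error faithfully, and even spike recovery can look excellent because the offset subtracts out.

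Other concerns are better covered. Full relaxation removes saturation bias, while buffering and alignment limit peak drift. TSP can bind protein, but its linewidth is checked. A sharp TSP peak, however, says little about what lies beneath other windows.

Would Bligh–Dyer solve this? It removes much of the protein and lipid, but soluble polysaccharides can remain, and partitioning and drying risk losing short-chain fatty acids and volatile amines. A relaxation filter would suppress broad signals too, but attenuates metabolites unequally, compromising absolute concentrations. Ultrafiltration removes large material without either penalty, although small molecules can still overlap one another.

I am fairly sure that background area is the main risk, especially for minor metabolites, so I would run the service with two changes. First, we fix one extraction: homogenize weighed pellets in a known volume of cold buffer, centrifuge, and pass the supernatant through a 3 kDa filter washed free of glycerol, adding TSP afterwards. We then acquire as planned. Second, we replace plain window sums with lineshape fitting that allows for local background and neighbouring peaks, validated by additions before extraction for each diet. We convert to micromoles per gram of wet feces using extract volume and dilution, reporting unresolved metabolites as unquantifiable.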